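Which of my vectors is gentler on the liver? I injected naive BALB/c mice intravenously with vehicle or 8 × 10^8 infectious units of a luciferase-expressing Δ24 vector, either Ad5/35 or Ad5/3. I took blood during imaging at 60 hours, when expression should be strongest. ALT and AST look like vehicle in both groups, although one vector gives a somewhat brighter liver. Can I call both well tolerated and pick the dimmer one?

You need an early sample before saying that. Incoming capsids can kill Kupffer cells, the liver's resident macrophages, within an hour. The associated enzyme rise can be evident at 12 hours and gone by 60. A few-fold difference in brightness does not reliably rank toxicity here either.

Repeat with bleeds at both about 12 hours and 48–72 hours, vehicle included. Keep the later one, because injury linked to viral gene expression in the liver can be severe. Run ALT, AST and LDH, the last being a nonspecific sign of Kupffer cell death. Analyze each time by one-way ANOVA, using Dunnett's test against vehicle or Tukey's between vectors.

Also compare particle doses, since matched infectious units can conceal unequal capsid loads. Watch for lethargy, prostration or bluish extremities 10–30 minutes after injection, and monitor through 72 hours with humane endpoints agreed beforehand.

Your vectors might cause only the early rise, but support for that pattern is limited and other labs' results are mixed. Check yours with a pilot at 6, 12, 24, 48 and 72 hours.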